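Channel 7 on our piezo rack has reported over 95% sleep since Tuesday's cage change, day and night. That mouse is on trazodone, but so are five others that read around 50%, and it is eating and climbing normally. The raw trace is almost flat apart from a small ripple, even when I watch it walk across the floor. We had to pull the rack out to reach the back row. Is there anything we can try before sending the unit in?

Yes, check the cable first. Pulling the rack out probably loosened or pinched channel 7's connection. A trace that stays flat while the mouse walks means movement isn't reaching the recorder, and the software can mistake the remaining ripple for the regular breathing of sleep. Trazodone wouldn't do that.

Save the recording, then reseat the lead at both ends, looking for bent pins or crushed insulation. Next check that the cage floor sits properly on the sensor, with nothing wedged underneath and no more bedding than its neighbors, since the cage change could also have broken that contact. With the mouse out, tap the floor gently. You should see large deflections like those on a good channel.

If it stays flat, swap the leads of 7 and a working neighbor at the amplifier. If the fault follows the cage, the sensor or its lead is bad, and you can try a spare of each. If it stays on input 7, the electronics are at fault, so use a free input and send the vendor your swap results before shipping anything. Remember to restore the channel assignments.

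Exclude that channel from Tuesday's change until the fix, as rescoring can't recover a missing signal. Leave some slack in the cables, and glance at every live trace after moving the rack.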